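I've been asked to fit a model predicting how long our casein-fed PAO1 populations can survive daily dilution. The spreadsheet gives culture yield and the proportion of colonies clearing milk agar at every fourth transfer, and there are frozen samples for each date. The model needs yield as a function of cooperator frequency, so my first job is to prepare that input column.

I can't equate clearing with cooperating. Mutants in rpoS make normal halos but exploit other cells' secreted aminopeptidase. They could be a quarter of a late population, which would distort my curve.

Before fitting, I'll replate the stocks and score colonies on both milk and agar with N-acetyl-L-glutamate as sole nitrogen source, beside wild-type and rpoS controls. Halo formers that barely grow or fail there move provisionally to the cheater column. This proxy has had little validation, so I'll check representatives, including remaining cooperators, for solo casein growth and advantage when rare.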